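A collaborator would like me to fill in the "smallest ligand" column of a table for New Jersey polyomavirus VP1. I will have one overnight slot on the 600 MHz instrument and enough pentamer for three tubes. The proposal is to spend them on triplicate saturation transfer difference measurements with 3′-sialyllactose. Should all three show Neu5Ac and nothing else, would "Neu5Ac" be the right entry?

Replicates would only repeat a misleading picture. This protein buries galactose, to the extent of almost a third of the interface, without any galactose peak appearing. Offered just the methyl glycoside of Neu5Ac at 2 mM, it shows no measurable binding. My three tubes are better spent on different ligands.

I'll fix the protein at 27 µM and saturate for 2 s. Tube one will hold 1 mM 3′-sialyllactose plus 1 mM 6′-sialyllactose, and the separate equatorial H3 peaks of Neu5Ac will identify the binder. Tube two matters most, because 2 mM 2-O-methyl-α-Neu5Ac asks the table's question directly. After an empty spectrum there, I'll pipette in the 3′ compound and acquire again to rule out dead protein. Tube three is for the 6′ compound alone, since competition could hide it in the mixture.

None of this identifies the smallest ligand, which would take something like a disaccharide test backed by a structure. If the tubes behave as expected, I'll enter "3′-sialyllactose, minimum not determined", with the footnote "no binding of Neu5Ac methyl glycoside detected at 2 mM".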